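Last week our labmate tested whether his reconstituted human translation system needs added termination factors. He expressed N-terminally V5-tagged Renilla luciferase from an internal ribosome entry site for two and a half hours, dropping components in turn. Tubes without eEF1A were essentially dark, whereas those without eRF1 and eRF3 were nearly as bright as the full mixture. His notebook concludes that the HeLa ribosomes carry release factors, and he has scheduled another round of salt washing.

The washing should wait, because clean ribosomes could give the same readings. With no release factor competing for the stop codon, a mismatched aminoacyl-tRNA can apparently be accepted in time. The ribosome moves on, and the elongated enzyme may still emit light. His assay cannot distinguish that outcome from proper termination.

The missing experiment is a V5 blot of the same reactions. He should calculate how far translation could continue, to the following in-frame stop or the message's end, at 0.11 kDa per codon, and use a gel that separates those sizes. He should load each sample with and without RNase A treatment. Heavier bands that are specific to the omission and withstand RNase support release factor dependence, even if some ordinary product remains. A shift erased by RNase indicates attached tRNA.

To address carryover, he should probe one reaction's worth of each cell-derived ingredient for eRF1 and eRF3, beside standards diluted to about 2% of the usual dose.

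Experience elsewhere is mixed, and magnesium concentration may matter, so he should confirm any shift with another protein in his own buffer.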